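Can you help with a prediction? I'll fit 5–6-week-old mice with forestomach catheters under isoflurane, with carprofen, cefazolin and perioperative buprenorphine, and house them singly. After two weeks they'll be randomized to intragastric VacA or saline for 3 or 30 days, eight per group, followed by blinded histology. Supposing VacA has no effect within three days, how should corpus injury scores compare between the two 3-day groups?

Let's ask what else could mark the corpus if VacA itself does nothing. We can begin with the drugs. Carprofen suppresses protective prostaglandins and can erode glandular mucosa, buprenorphine slows gut motility and can reduce feeding, cefazolin can disturb the flora, and isoflurane has brief effects on perfusion. These are perioperative exposures, though, and surface epithelium renews in roughly three to five days. After two weeks, we expect little residual injury.

Next we have pain, stress and weight loss from surgery. These would need to be severe enough to damage the mucosa, and unevenly distributed, to separate our groups. Mice usually regain their weight within about a week, and we randomize after recovery. Single housing may add mild continuing stress, but it applies equally to both groups.

Then we have the catheter and the fluid. Tubing and sutures can cause local inflammation, but they enter the squamous forestomach, away from the corpus we score. Saline is benign at ordinary volumes, and any tip irritation or distension is shared. If the VacA is acid-activated or supplied in another buffer, matching the vehicle is sensible, although a little dilute acid is unlikely to injure a mucosa that secretes its own.

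So we predict similar, low corpus injury scores in the two 3-day groups, with overlapping distributions and no systematic difference. An occasional mouse in either group may show mild focal inflammation, so the scores needn't all be zero.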